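A yeast geneticist naturally assumes that colonies carrying identical plasmids behave alike. Yet in two-hybrid tests of protein binding, a real interaction sometimes activates only a few colonies, for unknown reasons, and pooled colonies look marginal.

Likewise, in one inherited dementia, the brain loses an enzyme's mature form while accumulating an unfinished form. An antibody recognising both shows little change. In each case, a combined reading conceals a substantial change in one part.

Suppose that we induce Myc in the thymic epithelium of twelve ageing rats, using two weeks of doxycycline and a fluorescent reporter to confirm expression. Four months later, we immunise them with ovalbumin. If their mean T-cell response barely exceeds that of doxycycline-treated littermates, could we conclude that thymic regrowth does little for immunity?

That mean treats equally induced animals as equally changed, and any unchanged ones will pull it toward the controls.

| Case | Combined reading | Informative part | Masking part |
|---|---|---|---|
| Yeast | Pooled growth | Active colonies | Silent colonies |
| Brain | Total staining | Mature enzyme | Unfinished enzyme |
| Rats | Group mean | Regrown animals | Any without regrowth |

We could therefore be dismissing a large benefit. In aged mice, limited evidence indicates that Myc induction regrows only about a third of thymi, although the others express the reporter equally well. The cause is unknown, so for rats this is a suspicion.

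Run a pilot in unimmunised rats, calibrating ultrasound volume against thymic cell counts and estimating the fraction that regrows. Divide the number of responders needed by that fraction, which at the mouse rate means inducing at least three times as many. Classify by ultrasound before immunising, then analyse enlarged, unenlarged and control animals separately.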